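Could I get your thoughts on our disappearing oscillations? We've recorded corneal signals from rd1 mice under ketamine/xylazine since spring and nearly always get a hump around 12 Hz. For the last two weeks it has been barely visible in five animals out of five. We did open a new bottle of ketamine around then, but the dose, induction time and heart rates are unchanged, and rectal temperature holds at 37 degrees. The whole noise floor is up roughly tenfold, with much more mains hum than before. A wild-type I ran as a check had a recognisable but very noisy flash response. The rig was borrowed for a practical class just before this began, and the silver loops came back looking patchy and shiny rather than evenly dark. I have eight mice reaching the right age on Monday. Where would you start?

Start with the silver loops. They have almost certainly lost their chloride coating, which raises impedance, noise and hum enough to bury a small 12 Hz hump. The noisy wild-type points the same way, and the ketamine would not explain it.

Polish the loops lightly, clean with ethanol, and soak in household bleach for 15 to 30 minutes until evenly dark. Do the reference too if it is silver, rinse very thoroughly, and check for burrs that could scratch a cornea. Replace any that will not coat evenly.

Then record with the electrodes in saline and compare the spectrum with your spring noise floor. If it is still noisy, suspect a ground or shield disturbed by the class. Short the inputs to ground: noise that remains implicates the amplifier or its settings, while a quiet trace implicates the leads, electrodes or pickup. Check gain and filters, restore a single ground point, and unplug nearby devices one at a time, starting with the heating pad. Avoid hiding the hum with a notch filter.

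Run one wild-type and one spare rd1 before Monday, with a second set of loops ready. If the floor is back to normal and the hump returns, go ahead with all eight. Only if it stays missing on a quiet rig would I try another ketamine lot.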